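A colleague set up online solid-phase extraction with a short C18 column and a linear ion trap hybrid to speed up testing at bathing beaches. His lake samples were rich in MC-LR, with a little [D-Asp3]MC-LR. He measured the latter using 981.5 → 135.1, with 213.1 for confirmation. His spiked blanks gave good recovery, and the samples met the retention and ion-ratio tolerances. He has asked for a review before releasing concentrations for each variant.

Reacquire the lake samples and calibrants with 981.5 → 539.3 as the quantifier and 375.2 as the qualifier. This pair pins down which methyl is absent. The current ions also come from isomers lacking an Adda backbone methyl, which can accompany MC-LR and coelute with the target. His values could therefore be high despite meeting every tolerance, and spiked blanks cannot expose that. Add 553.3 and 361.2, each 14 Da away, to reveal those isomers. On this short column, also verify separation from [Dha7]MC-LR, since it contributes to 539.3.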